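Why would a screen throw away the very cells it was meant to find?

Researchers adding the gene for CRY1, a protein that represses its own production, might keep only clones with extra protein. But functioning clones can have less than their parents, possibly through feedback. Confirming the introduced protein and measuring repression of its targets rescues them.

The general difficulty is that an expected symptom has become the definition of success. Real cases without the symptom are then excluded before other evidence is heard.

Exercise.

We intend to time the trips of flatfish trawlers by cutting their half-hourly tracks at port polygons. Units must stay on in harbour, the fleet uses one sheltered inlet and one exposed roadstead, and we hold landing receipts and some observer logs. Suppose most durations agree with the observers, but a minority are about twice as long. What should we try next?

Solution. The in-port position is the expected symptom, like extra protein, and a call without one is the discarded clone. Missing a call adds two trips and a harbour stay together, which would explain the doubling. Operating rules don't prevent this: about one trip in eight can have no port record at one end.

Look for gaps within the long trips, especially those over four hours, but don't stop at flagging them. As with the clones, bring in other evidence. Subtract the time needed to steam in and out from each gap, and split where an inbound boat re-emerges outbound with time for a stop. Tune each port separately, using speed at the roadstead to distinguish stopping from passing. Corroborate with receipts, and place boundaries by travel time to the dock. The corrected durations should mostly fall within about an hour of the observers' figures.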